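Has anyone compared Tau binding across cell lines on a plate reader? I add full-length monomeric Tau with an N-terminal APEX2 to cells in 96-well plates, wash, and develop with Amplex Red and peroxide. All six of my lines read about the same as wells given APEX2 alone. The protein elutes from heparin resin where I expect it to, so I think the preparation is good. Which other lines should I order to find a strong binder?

The fluorescence in each well reflects how much enzyme survives the washes, multiplied by how active that enzyme is. A background reading can therefore come from cells without binding sites, from inactive enzyme, or from a probe that cannot attach.

Suspect the last of these first. Attaching APEX2 to Tau's N-terminus can wipe out cell-surface binding, seemingly because the enzyme blocks a membrane-binding region there. Your heparin column reports on the basic repeats, which can be intact in a fusion that fails on cells. New lines could all look just as negative, so do this before ordering any.

1. Make the C-terminal fusion, which is the better default for Tau. Purify it in parallel with your present fusion and free APEX2.
2. Assay known amounts of each in solution to obtain its specific activity, expressed as initial rate per mole.
3. On one line, preferably a neuroblastoma, add each protein at 0, 40, 100, 200 and 500 nM. Use serum-free medium, leave the plate for 30 minutes at 4 °C, and rinse with cold buffer.
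4. Read initial rates, subtract the no-protein blank, and divide by the relevant specific activity. This keeps a weak enzyme preparation from passing for a weak binder.
5. Subtract the free APEX2 value from each fusion's value at the same dose, and plot the remainder against concentration.
6. If only the C-terminal curve rises, suspect tag interference and rerun your six lines with that probe. If both stay level, look for binding of untagged Tau by immunoblot before calling the line negative.

Don't rely on a spacer or a higher concentration to save the old construct. The masking explanation is unproven, and the effect has not been established across many cell types, but this comparison will show whether orientation matters in yours.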